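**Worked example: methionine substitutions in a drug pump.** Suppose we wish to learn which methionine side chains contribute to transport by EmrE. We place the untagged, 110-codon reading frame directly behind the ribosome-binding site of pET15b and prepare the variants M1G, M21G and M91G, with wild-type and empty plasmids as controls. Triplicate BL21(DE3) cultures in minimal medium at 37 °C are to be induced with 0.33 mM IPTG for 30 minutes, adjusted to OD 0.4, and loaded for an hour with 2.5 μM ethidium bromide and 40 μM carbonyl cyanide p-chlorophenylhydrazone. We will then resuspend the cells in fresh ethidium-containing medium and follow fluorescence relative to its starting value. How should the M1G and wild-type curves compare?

The three substitutions are not equivalent, because the codon for methionine 1 is also the signal to start translation. With an untagged reading frame directly behind the ribosome-binding site, there is no upstream start codon to take over. Changing ATG to a glycine codon, GGN, leaves a transcript that IPTG will induce but that ribosomes cannot use to make meaningful amounts of full-length EmrE.

Any substitution might reduce the number of pumps and so mimic a transport defect, but here the loss should be essentially complete. Initiation further downstream is unlikely to rescue it. An internal start would need its own ribosome-binding site, and a product beginning at methionine 21 would lack most of the first helix, including the essential glutamate 14.

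Both cultures will load with ethidium while the protonophore collapses the proton gradient. Once it is removed and the gradient recovers, wild-type cells should expel ethidium and their fluorescence should fall quickly. The M1G curve should stay much higher and track the empty plasmid, showing only the slow decline due to the host's own pumps. That difference would reflect missing protein and tell you nothing about the methionine side chain. To probe that position, retain an initiating ATG in an N-terminal extension, compare methionine and glycine at the original position within that construct, and check that membrane EmrE levels are similar.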